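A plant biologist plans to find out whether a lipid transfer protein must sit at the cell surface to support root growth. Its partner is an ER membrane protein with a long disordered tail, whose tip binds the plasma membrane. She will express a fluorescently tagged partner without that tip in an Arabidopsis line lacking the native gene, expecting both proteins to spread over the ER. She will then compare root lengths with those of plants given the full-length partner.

The detail to notice is that the deletion leaves a long disordered tail without its plasma membrane attachment. A yeast tether of this kind can mislocalize and look aggregated after such a cut, although reports from different labs disagree. Whether the plant protein does so is unknown, which is a reason to look. Short roots could otherwise be credited to relocation when the plants simply lack working protein.

She should image several independent lines beside the full-length version, with an ER marker and matched settings, keeping expression near native levels. A version ending in a substitute plasma membrane anchor is a useful comparison for asking whether attachment governs localization. The truncation passes if it spreads evenly through the ER, including the nuclear envelope. She should then confirm that it is intact, for example by immunoblotting, and that the transfer protein follows it.

For clumped, faint or misplaced signal, the first options, all unproven, are a different tag, a different cut point, or moving the binding region onto another ER protein. She should measure roots in the lines that pass.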